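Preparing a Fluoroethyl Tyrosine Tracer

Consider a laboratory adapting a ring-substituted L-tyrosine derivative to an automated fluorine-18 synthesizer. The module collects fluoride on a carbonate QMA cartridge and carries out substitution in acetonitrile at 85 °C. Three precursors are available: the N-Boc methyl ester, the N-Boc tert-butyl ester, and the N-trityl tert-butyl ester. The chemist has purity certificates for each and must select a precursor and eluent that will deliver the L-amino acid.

The N-trityl tert-butyl ester is the preferred choice, and this decision outweighs the choice of eluent. It can survive labeling with negligible racemization even when hydroxide is used. The Boc tert-butyl ester suffers moderate erosion, while the Boc methyl ester approaches a racemate. Bulky groups probably hinder removal of the alpha proton, which trityl should also acidify less than Boc does.

A neutral eluent cannot be relied upon to rescue the methyl ester. The cartridge is an anion exchanger, so incoming tosylate liberates base. Bicarbonate conditioning increases the eluate's basicity further. When tosylate is used, a 46 mg cartridge should receive only a 2 mL water rinse.

These rules are guides, since the precursor ranking is not cleanly separated from other structural and procedural differences, and the effect of conditioning is inferred from aqueous pH. Confirm the outcome on a chiral column known to resolve the racemate. Determine enantiomeric excess before and after labeling as 100 × (S − R)/(S + R), where S and R are peak areas.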